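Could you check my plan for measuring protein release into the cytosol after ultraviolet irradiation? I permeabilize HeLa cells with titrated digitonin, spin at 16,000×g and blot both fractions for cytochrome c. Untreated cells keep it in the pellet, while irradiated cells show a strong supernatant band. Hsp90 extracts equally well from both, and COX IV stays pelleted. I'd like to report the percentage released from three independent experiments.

Cytochrome c comes from the mitochondrial intermembrane space and does not travel between the ER and Golgi. A supernatant like yours overstates free protein when the substrate rides in secretory vesicles that escape the spin. That route is absent here, and mitochondria pellet well at your speed, as COX IV confirms. Your untreated cells also show that digitonin itself is not releasing the protein.

Go ahead with the single spin. Keep the bands within the linear range, correct for cell equivalents, and report 100 × supernatant / (supernatant + pellet) for each experiment.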